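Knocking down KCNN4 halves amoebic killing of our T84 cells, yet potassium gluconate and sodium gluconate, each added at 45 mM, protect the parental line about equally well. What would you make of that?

My best bet is that 45 mM is too high to tell the salts apart. At that dose even sodium salts can block most amoebic killing, possibly osmotically or by affecting potassium channels, hiding potassium's greater potency. Equal protection therefore doesn't contradict your knockdown. Gluconate also binds calcium, which amoebic adherence, killing and KCNN4 activation depend on.

I would run these comparisons on parental and knockdown cells, each with its own no-amoeba and full-lysis controls:

1. First titrate KCl, NaCl and choline chloride in twofold steps from about 1.5 to 50 mM added, plus potassium sulfate at half the molarity. Set killing without added salt to 100% and fit half-inhibitory concentrations (IC50s) with confidence intervals. Similar IC50s per potassium ion for both potassium salts, reliably below the controls, support selectivity. Follow up where the curves separate most.

2. Add about 85 mM mannitol, matched to your gluconates by osmometer. If it protects as well, tonicity could explain your result. Avoid galactose and lactose, which block the amoebic lectin.

3. Repeat sodium gluconate with free calcium restored, ideally using a calcium electrode, or otherwise by titrating in an extra 1 to 2 mM CaCl2. If killing returns, calcium binding is responsible.

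4. If the curves overlap, replace NaCl with KCl at constant osmolality to give 5, 15, 50 and about 130 mM potassium. You will need to make the buffer from individual salts.

If KCNN4 acts through potassium loss, potassium should protect parental cells in a graded way and add less protection in the knockdown. Aim for 30 to 50% parental killing, and check amoebic motility and adherence in each solution, since both partners are exposed.

If no selectivity emerges, verify the knockdown phenotype with an independent hairpin or a resistant rescue construct, and try 1 µM TRAM-34. Pretreating only the T84 cells limits drug effects on the amoebae, although washout makes a negative result less informative. Should those confirm KCNN4 involvement, look at whether losing the channel alters amoebic attachment, calcium entry or volume regulation.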